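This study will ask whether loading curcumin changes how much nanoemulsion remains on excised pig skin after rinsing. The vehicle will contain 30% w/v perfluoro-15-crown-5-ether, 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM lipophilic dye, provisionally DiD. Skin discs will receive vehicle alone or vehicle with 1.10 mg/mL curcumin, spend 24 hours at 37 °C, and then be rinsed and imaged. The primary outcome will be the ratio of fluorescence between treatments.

DiR should replace DiD, and equal brightness should be confirmed before any skin is treated. Although its peaks lie far from curcumin's, DiD can be less bright in the loaded form of this vehicle, which would imitate poorer retention. DiR remains comparably bright, though this finding is preliminary and has not been established in tissue.

At least two batches per treatment will be made on the same day from a shared dye stock and stored alike. All will be imaged together, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Acceptance requires a loaded-to-vehicle signal ratio of 1 within between-batch variability.

Because either dye declines over three days at 37 °C, separate aliquots will undergo the planned incubation and be compared with aliquots kept at 4 °C.

If brightness differs and no other label is practical, we will first attempt a separate standard curve for each formulation. If brightness matches and the signal survives incubation, we will analyze the background-subtracted DiR ratio as planned.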